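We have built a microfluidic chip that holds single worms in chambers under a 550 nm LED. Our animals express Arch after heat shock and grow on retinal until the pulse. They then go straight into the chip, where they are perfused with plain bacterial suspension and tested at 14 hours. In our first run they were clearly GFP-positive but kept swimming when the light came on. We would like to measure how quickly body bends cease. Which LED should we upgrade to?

Fix the feeding before buying an LED. Your worms lose their retinal source just as they begin making Arch. Their reserves probably last no more than about 6 hours, whereas the silencer takes about 12 to reach full strength. You end up with fluorescent protein that lacks its light-absorbing cofactor, and extra power cannot compensate.

After the heat shock, hold the animals for 24 hours on bacteria with 500 µM retinal, in the dark at 20°C. Then load the chip and record that day. Plain perfusion is now acceptable, because retinal already bound to Arch remains useful for a day or more.

To confirm the diagnosis, take worms induced on your old schedule, give them retinal at 24 hours, and retest 3 hours later. Most should now stop. Check that power divided by illuminated area reaches 11–16 mW/mm² at the chambers.

These are rough timings from sparse evidence, so verify them in your device alongside animals kept on retinal until loading and animals never given any.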